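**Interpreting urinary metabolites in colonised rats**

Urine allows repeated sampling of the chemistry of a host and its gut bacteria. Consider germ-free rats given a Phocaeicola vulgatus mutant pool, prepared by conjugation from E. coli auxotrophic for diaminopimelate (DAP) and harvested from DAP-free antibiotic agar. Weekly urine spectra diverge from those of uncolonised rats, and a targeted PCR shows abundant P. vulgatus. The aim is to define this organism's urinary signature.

Assigning the signature requires evidence that the organism was alone. Conjugation donors can persist through such selection and then flourish without competitors, unnoticed by a PCR aimed at the recipient. The frequency is not established, so test each experiment.

Culture the administered pool aerobically, both with and without DAP. Regardless of the outcome, examine faecal DNA by metagenomics or E. coli qPCR, using germ-free, extraction-blank and donor-spiked controls. Confirm detections through culture and donor-specific markers. Where donor is found, report both species' loads and attribute the signature to the mixture.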